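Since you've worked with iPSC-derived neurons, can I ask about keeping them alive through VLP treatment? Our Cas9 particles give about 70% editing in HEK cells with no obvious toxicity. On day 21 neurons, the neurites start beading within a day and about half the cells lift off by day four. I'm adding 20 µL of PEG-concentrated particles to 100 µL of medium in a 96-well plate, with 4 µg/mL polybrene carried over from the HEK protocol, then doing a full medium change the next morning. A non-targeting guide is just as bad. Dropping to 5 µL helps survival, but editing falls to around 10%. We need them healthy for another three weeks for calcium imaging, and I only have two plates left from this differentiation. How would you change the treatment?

Drop the polybrene first, since it is toxic to neurons and usually unnecessary with VSV-G. Also replace the full medium change with half changes using warm, conditioned medium, because neurons detach easily.

Better survival at 5 µL suggests the prep contributes too, through residual PEG, producer cell debris or VSV-G itself. Pellet the particles through 20% sucrose, at about 100,000 g for two hours, and resuspend in neuronal medium.

On part of one plate, compare 5, 10 and 20 µL equivalents of cleaned particles in triplicate, alongside untreated, polybrene-only and original prep wells, the last without polybrene. Score beading at days one and four, but allow two weeks for editing, which accumulates slowly in neurons.

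Save the second plate for the best condition. If toxicity persists, try two or three 5 µL doses several days apart.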